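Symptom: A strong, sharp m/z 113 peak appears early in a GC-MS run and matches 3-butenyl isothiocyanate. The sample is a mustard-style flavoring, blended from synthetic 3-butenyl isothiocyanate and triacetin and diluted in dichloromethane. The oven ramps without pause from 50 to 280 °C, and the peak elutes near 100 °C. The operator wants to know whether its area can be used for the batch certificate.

Action: Quantify the peak as usual. This compound can be an artifact when sulforaphane is present and decomposes in a hot inlet or column, and column breakdown is the reason for eluting sulforaphane during a 150 °C hold. This blend contains no sulforaphane, however. The compound is a deliberate ingredient, and it leaves the column while the oven is still cool. Keep the existing ramp, confirm the retention time and spectrum with an authentic standard, and read the concentration from your normal calibration, allowing for dilution.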